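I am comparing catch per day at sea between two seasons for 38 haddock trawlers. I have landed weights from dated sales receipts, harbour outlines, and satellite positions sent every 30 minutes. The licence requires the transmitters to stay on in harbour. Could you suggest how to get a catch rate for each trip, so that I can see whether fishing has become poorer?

Most people would cut tracks at the harbour outlines. However, transmitters fall silent despite the licence, and a missed call merges two trips, inflating your denominator. Flagging gaps repairs nothing.

For each gap, calculate spare time = gap − (d1 + d2)/v, using the distances to port before and after it and transit speed v. Split where a vessel vanishes inbound and returns outbound with time for a stop, tuning thresholds per port against known trips. Confirm with receipts. Time arrival and departure by extrapolating travel to the dock, then divide catch by duration.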